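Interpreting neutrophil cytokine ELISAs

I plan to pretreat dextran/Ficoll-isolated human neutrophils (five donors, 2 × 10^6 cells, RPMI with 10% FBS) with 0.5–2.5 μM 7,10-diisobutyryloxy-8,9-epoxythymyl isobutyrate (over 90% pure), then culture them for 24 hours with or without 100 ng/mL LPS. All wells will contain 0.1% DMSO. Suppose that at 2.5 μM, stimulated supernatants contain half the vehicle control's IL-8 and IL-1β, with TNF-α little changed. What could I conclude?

Let's imagine we reported an anti-inflammatory effect on neutrophils and were wrong, although the vehicle and unstimulated wells looked fine. Working backwards, an ELISA cannot tell us how many cells were alive, or which cells made the cytokine.

Could we have killed them? DMSO at 0.1% is well tolerated and matched throughout, so we can dismiss it. The compound is a potentially reactive epoxide, but for early killing to halve two cytokines, we would need to lose roughly half the producing cells, and TNF-α should fall too. It doesn't. Later apoptosis could spare TNF-α, which is released early, while curtailing IL-8. However, much of the IL-1β should also emerge fairly early, so death would need to be both extensive and conveniently timed. At 2.5 μM in serum, that is the less likely explanation. Annexin V/propidium iodide staining at about 6 and 24 hours would check it.

Could other cells be responsible? Dextran/Ficoll preparations can retain monocytes, and even roughly 1% could supply much of the IL-1β and TNF-α, which also weakens TNF-α as evidence of neutrophil survival. They are less likely to dominate IL-8, which neutrophils make abundantly. This limits which cells we can credit, but leaves the reduction intact.

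We can conclude that 2.5 μM of this material roughly halves LPS-induced IL-8 and IL-1β accumulation in neutrophil-enriched cultures, most likely by suppressing production or release. We would want the viability stain before calling it non-cytotoxic, and immunomagnetically purified cells before assigning the IL-1β effect specifically to neutrophils.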